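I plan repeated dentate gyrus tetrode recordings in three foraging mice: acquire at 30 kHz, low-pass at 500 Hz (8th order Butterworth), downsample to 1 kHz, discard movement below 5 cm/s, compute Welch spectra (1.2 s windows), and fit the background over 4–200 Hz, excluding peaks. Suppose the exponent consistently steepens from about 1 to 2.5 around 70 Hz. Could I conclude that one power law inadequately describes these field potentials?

I'll follow the signal from the electrode to the fit, looking for anything that could bend a straight spectrum. Steepening from 1 to 2.5 at 70 Hz leaves roughly five times less power at 200 Hz than the original slope predicts, so that is the size of artefact I need.

My first thought is that filtering removes high-frequency power, or that downsampling moves it somewhere misleading. An eighth-order Butterworth at 500 Hz removes less than a millionth of the power at 200 Hz, so roll-off cannot do it. The cutoff does sit at the new Nyquist frequency, which allows some aliasing, but anything landing at or below 200 Hz must start at 800 Hz or above. There the filter cuts power at least 1,800-fold, from a signal that is already weak. Whatever survives would slightly flatten the tail, as would electrode noise.

Next I lose the slow-movement periods and divide the rest into windows. The speed threshold limits my conclusion to locomotion. Joining separate bouts could introduce jumps, but tapered 1.2 s windows kept within bouts avoid that, and their resolution of about 0.8 Hz is far too fine to create such a broad bend.

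Finally, I remove peaks and fit what remains. Dentate gamma is broad, so leftover shoulders could shift the knee and exaggerate the slope just above it. To explain everything, though, the residue would have to be a severalfold excess spread over much of the fitted range. With peaks excluded and the steep decline continuing to 200 Hz, I expect it to affect the exact parameters more than the existence of the bend.

So yes, I would conclude that one power law inadequately describes these dentate field potentials over 4–200 Hz during movement. I would report two slopes with a knee near 70 Hz, without assigning a mechanism from the shape alone.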